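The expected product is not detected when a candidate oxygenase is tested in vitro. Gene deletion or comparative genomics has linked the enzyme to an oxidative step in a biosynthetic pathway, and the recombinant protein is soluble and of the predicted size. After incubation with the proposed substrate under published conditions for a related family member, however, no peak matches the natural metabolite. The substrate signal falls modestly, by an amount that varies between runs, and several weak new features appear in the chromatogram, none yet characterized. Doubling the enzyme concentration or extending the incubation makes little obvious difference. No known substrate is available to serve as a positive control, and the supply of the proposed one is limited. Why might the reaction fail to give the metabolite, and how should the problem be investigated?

Most likely the enzyme is barely active or quickly inactivates, although more enzyme should then help, so the substrate loss may be nonenzymatic. First run small reactions with an internal standard, comparing active, boiled and no enzyme at 2, 10 and 60 minutes.

- If all behave alike, suspect adsorption or cofactor-driven oxidation. Check recovery and cofactor loading, then vary reductant and redox partners, adding catalase.
- If new peaks require active enzyme, they may be intermediates or breakdown products. Examine their exact masses and MS/MS, and spike in the natural metabolite to test its survival.
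- If conversion remains absent, the true substrate may be another intermediate or carrier-bound. Test deletion mutant extract, which also spares your stock.

Failing that, coexpress neighboring genes or use native lysate to supply missing partners.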